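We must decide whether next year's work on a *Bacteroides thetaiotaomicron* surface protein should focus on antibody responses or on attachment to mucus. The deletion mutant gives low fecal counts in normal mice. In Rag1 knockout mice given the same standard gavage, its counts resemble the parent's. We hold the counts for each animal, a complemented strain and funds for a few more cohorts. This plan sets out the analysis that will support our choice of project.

The choice depends on whether removing adaptive immunity really removes the defect, and the existing counts cannot settle that. A dose suited to normal mice may allow a poor colonizer to catch up in knockouts. Choosing the antibody project now could commit a year to the wrong mechanism.

**Dose finding comes first.** We will give each strain to knockouts at the standard dose, one tenth of it, and lower doses as needed to approach the parent's colonization threshold. We will seek a dose where the strains separate while the parent establishes reliably, well above detection. Evidence for masking by dose is slim and comes from another organism, so this pilot will check whether it occurs here.

**Confirmation will use fresh animals.** Parent, mutant and complemented strain will each go into about ten mice per host, at identical doses in both hosts. If nothing separated the strains, we will confirm near the threshold. All tested doses will be reported.

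**Comparisons will stay within each dose.** Each host's gap is the parent's mean log10 count minus the mutant's. The strain-by-host interaction, allowing for cage effects, will test whether the gaps differ. An undetectable mutant makes a gap a lower bound.

**Timing provides a second check.** We will sample the gut of normal mice before adaptive responses develop and measure antibodies later. An early deficit points to another function, while absent antibodies may indicate failed establishment if the parent elicits them.

**The decision follows from these results.** A confirmed defect in knockouts, repaired by complementation, will justify attachment assays, although innate defenses and an additional adaptive role will remain possibilities. We will choose the antibody project if the strains remain equivalent near the threshold and the normal-host defect appears as adaptive responses develop. Otherwise, we will defer the commitment.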